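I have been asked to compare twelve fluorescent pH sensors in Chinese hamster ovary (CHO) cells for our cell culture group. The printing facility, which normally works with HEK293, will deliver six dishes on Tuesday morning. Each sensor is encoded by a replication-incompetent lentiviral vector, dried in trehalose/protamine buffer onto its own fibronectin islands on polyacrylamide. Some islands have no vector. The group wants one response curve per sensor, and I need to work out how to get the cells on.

Each curve is only useful if its island expresses one sensor. My habit would be to rinse off loose vector and later wash away unattached cells, but with HEK293 either rinse can increase mixing between islands. Undisturbed vector seems to stay largely where it dried. Moving liquid may carry it, or cells bearing it, next door.

I will keep the dishes on ice and seed on Tuesday, gently adding cells in complete medium to the unrinsed surface at about 40% confluence. After 30 motionless minutes at room temperature, they will go to 37 °C and 5% CO₂ in that same medium. The repellent gel should confine growth.

The evidence for this is qualitative and limited to HEK293, so I cannot assume that CHO cells behave alike. I will leave three dishes unrinsed and rinse the other three. After two to three days, I will divide fluorescent cells by total cells on each dish's vector-free islands. A rinse goes into our protocol only if it gives cleaner arrays.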